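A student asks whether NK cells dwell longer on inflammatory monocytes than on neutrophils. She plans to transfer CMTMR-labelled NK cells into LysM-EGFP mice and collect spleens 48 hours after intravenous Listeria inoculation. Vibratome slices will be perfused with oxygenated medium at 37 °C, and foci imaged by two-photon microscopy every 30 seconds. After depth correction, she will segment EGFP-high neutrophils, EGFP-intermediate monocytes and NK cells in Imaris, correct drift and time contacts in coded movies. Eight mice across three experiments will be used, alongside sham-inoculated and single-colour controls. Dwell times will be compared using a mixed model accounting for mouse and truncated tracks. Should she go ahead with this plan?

Following the NK cells first, we meet CMTMR, which can impair motility at high loading. The same labelled population encounters both partners, however, so a general slowing is unlikely to invent a preference. Single-colour controls cover bleed-through. Slicing removes blood flow and creates a wound that attracts neutrophils, but two-photon imaging reaches beneath the cut, and sham slices help reveal clustering caused by injury. Thirty-second frames will miss fleeting touches while still resolving contacts lasting minutes.

EGFP needs more thought, because we are asking its brightness to name the cell. Neutrophils are generally brighter than monocytes in this mouse, so the starting logic is reasonable. But the reporter also labels macrophages, and two days of Listeria infection bring immature neutrophils, differentiating monocytes and dying cells into the picture. Damaged neutrophils can leak soluble EGFP and drop into the intermediate range. Depth correction repairs optical attenuation but cannot resolve this biological overlap, and sham spleens lack the relevant mixture.

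Would the mistakes merely blur the comparison? They could also give it a direction. An NK cell paused beside a stationary macrophage or dying neutrophil would register a long monocyte contact, whereas a bright, motile neutrophil can end a contact by moving away. We could get the anticipated result without any preference for inflammatory monocytes, and the mixed model would inherit those labels.

I think misclassification is a credible risk, though I am unsure of its size. She should go ahead with one precaution, which is to validate the brightness classes in the first infected slices by fixing them after imaging and matching cells to Ly6G, Ly6C and F4/80 staining. Staining afterwards keeps antibodies from disturbing the contacts. If the intermediate class proves substantially mixed, her conclusion should extend only to EGFP-intermediate myeloid cells.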